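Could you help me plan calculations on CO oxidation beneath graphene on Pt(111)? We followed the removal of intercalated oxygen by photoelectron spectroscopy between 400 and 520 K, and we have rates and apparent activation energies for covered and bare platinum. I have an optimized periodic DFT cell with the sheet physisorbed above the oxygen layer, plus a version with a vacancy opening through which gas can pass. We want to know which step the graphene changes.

Compute the pathway twice, because you do not know where the sheet sits laterally during reaction. Ordinary relaxation lets it slide to suit every intermediate, which a sheet anchored elsewhere may not do. Pinning forbids sliding that may be real. The choice can move an individual barrier by several tenths of an eV, in either direction. Avoid freezing the sheet entirely, since preventing it from lifting probably exaggerates repulsion.

1. Build every state from the optimized starting structure. Always relax the adsorbates and upper platinum layers.
2. In one series, fix x and y of every graphene atom at their starting values and leave z free.
3. In the other, free all graphene coordinates and record how far the sheet slides.
4. Run nudged elastic bands within each series, at the coverage where each step occurs. Never mix energies between series. Repeat on bare platinum.
5. Include CO entry and CO₂ escape through the opening under both treatments. Endpoint energies miss these barriers, and entry could control the rate.
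6. Convert free energy barriers with k = (k_BT/h) exp(−ΔG‡/k_BT), including site area and pressure factors for gas exchange. Solve a separate kinetic model for each series.
7. Scale each step's forward and reverse constants together, preserving equilibrium, and see whether the oxygen removal rate responds. A large barrier difference may belong to a step that has no influence.
8. Check for trapping by estimating CO₂ coverage as its formation rate per site divided by its escape constant.
9. Compare both models with your measured rates and activation energies.

Trust conclusions that the two series share, and report the others as ranges. Absolute computed rates may be off by orders of magnitude, so your measurements may not reveal which treatment is closer to reality.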